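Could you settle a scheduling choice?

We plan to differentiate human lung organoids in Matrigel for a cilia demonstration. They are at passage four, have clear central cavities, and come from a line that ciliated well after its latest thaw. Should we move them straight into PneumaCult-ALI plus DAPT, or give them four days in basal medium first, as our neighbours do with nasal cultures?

Freezing damage needn't concern you, given that the line has ciliated since thawing.

When related tissues get different protocols, ask what the extra step supplies, because a method can fail if its starting material lacks that. Your neighbours' four days in growth-factor-free Advanced DMEM/F-12 open up lumens. Nasal swab organoids can stay solid and then develop few motile cilia, probably because the inward-facing surface has no room. Findings differ among labs, so that step is worth checking in nasal lines.

The difficulty requires a missing cavity, however, and yours are hollow lung organoids, for which the direct switch works. Replace the expansion medium with complete PneumaCult-ALI plus 10 µM DAPT, refresh every other day, and watch for beating along the luminal edge at about 400×.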